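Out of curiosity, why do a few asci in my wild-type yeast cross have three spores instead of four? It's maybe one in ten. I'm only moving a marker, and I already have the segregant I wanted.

Usually meiosis has produced all four nuclei, but one hasn't been packaged into a spore. One in ten is quite ordinary for a wild-type cross.

In budding yeast, each spore starts as a membrane that grows from a spindle pole body during the second meiotic division and wraps around its share of the nucleus. The cell is starving while it does this, and if carbon runs short, it equips only some of its four spindle pole bodies for the job. It then makes three spores, or two, and the leftover nuclei are broken down. The proportion varies with strain background and sporulation conditions.

Some of your triads are probably also tetrads in disguise. The four spores often sit in a tetrahedron, with one hidden beneath the other three, and focusing up and down will reveal it.

None of this casts doubt on your segregant, so freeze it and carry on.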